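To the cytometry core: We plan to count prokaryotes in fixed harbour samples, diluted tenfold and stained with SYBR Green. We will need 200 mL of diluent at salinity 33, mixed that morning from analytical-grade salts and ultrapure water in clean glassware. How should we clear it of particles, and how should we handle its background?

Thanks for asking. Any clearing step sorts particles by some property, and whatever escapes it ends up in your count. That causes trouble when the starting material contains the very things you are measuring, and some of them are of a kind that the step misses.

Natural coastal seawater is such a material. About a tenth of its prokaryotes pass a 0.22 µm filter, 9-15% with polyethersulfone, and they are smaller than the rest and a different mix of taxa. In a tenfold dilution, they would roughly equal the cells from your sample.

Your diluent, however, starts as salts and ultrapure water, so it has no marine community to carry over. Pass it through an ordinary 0.22 µm filter, run a stained portion as your usual blank, subtract that background, and multiply by the dilution factor.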